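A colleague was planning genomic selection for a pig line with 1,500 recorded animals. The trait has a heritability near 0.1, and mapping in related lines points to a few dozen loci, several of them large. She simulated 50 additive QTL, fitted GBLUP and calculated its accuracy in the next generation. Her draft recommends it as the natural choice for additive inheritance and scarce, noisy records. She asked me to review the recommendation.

Her scenario is one in which a tuned random forest can beat GBLUP, so the draft needs that comparison. GBLUP assigns equal prior variance to all markers and gains almost nothing from there being few QTL. Trees can concentrate on markers near the largest ones, which requires no epistasis. Her small reference set and low heritability favour this advantage.

I asked her to tune a forest on a separate replicate, then fit both models to the same 20 fresh replicates. In each, she should correlate next-generation predictions with true breeding values and subtract GBLUP's accuracy from the forest's. She should report the mean difference with its standard error, SD/√20, and expect any gain to be modest.

Above all, she should repeat this with 100 and 5,000 QTL. Forest accuracy declines as loci are added while GBLUP's hardly moves, and the lead may be gone by 100. Her recommendation therefore depends on that mapping evidence. The threshold rests on limited simulation evidence, so she should use her line's own marker panel and linkage disequilibrium.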